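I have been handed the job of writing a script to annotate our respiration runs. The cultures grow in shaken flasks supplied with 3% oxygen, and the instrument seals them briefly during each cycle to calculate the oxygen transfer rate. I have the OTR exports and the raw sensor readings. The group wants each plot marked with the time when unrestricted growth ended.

My first thought was to find the corner, but that expectation comes from air. At 3%, I should expect hours of gradual rounding, so marking the plateau would put me hours late. Each closure consumes an appreciable share of the headspace oxygen, and rising respiration lowers it across cycles. The driving force therefore shrinks as demand grows.

I will plot ln(OTR) against time and mark where it leaves its straight line. I will also inspect the raw readings for dips and drift, remembering that depletion is only a likely contributor and oxygen affinity may matter too.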